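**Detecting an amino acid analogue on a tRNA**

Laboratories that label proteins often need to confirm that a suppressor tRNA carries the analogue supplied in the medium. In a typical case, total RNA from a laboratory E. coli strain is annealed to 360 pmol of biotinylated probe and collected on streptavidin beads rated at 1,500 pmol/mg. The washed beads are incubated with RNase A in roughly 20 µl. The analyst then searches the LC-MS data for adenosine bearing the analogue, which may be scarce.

Sensitivity depends on both capturing the tRNA and recovering its digestion product. A generous excess of beads, customary in many pull-downs, does little for the first and can badly damage the second. In a small digest, twice the necessary mass may forfeit more than half the signal. The mechanism is unsettled, but less efficient digestion is suspected.

The pellet should therefore be sized to the probe:

Bead mass (mg) ≈ 1.25 × probe (pmol) ÷ oligonucleotide capacity (pmol/mg).

The present example requires 0.3 mg. Begin with 250 µg of total RNA, and increase that input first if the analogue is hard to detect. With low-capacity beads, try reducing the probe before increasing the pellet.

These amounts are provisional, and the penalty may not extend to other beads or larger digests. To check, assay one RNA preparation in triplicate at 0.15, 0.3 and 0.6 mg. Express the summed isomer peaks relative to an internal standard, and multiply by the ratio of total supernatant to aliquot volume. Use the smallest mass with near-maximal response, and a constant RNA input, for all later comparisons.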